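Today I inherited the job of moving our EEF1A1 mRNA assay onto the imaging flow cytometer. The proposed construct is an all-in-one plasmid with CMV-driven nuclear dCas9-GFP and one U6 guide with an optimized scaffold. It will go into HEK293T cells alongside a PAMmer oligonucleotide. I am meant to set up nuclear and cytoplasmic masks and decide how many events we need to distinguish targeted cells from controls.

Before counting events, I need something to detect. This construct could make much more dCas9 than guide, leaving no visible labeling despite the abundant transcript. I cannot count on the improved scaffold to close that gap, and adding more plasmid raises both components.

I'll expand the guide region to six independent cassettes, each running from U6 promoter through terminator, and replace CMV with Tet-On so I can keep protein low. The best number for these cells is unknown, so I'll also run one-copy and three-copy versions against matching non-targeting controls.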